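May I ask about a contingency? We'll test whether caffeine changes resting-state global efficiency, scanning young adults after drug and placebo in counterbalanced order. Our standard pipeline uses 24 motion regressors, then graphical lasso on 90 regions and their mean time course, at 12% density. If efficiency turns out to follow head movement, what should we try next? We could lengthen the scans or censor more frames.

Getting used to the scanner would be the obvious suspect, but counterbalancing keeps that from favouring either condition.

Before sacrificing data, notice that one correction is delegated to an estimator that shrinks its own coefficients. A correction made that way can look complete on paper while being mostly switched off.

Your mean time course is that correction. Shrinkage may or may not be the explanation, but including it leaves motion dependence unchanged. If caffeine alters fidgeting, you could credit the drug with a network effect, and the dependence can survive censoring.

Try moving the mean out of the graph and into a regression. Fit it to each region by ordinary least squares, then run graphical lasso on the 90 residual series. That reduces the association with motion, which is otherwise expected at about 5–25% density and fades only in denser networks. Since caffeine can alter the global signal itself, report the drug contrast with and without regression, checking efficiency against mean displacement in each.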